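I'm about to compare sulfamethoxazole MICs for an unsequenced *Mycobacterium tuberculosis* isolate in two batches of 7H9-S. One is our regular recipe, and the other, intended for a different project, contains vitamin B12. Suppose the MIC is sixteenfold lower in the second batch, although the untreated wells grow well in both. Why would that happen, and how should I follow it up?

Keep both MICs, sequence metH, and repeat the comparison in a single batch of broth beside a strain whose MetH is intact. MetH is the B12-dependent methionine synthase. When it is defective in *M. tuberculosis*, B12 sharply increases sulfamethoxazole susceptibility. Your result would fit that pattern, though it would not establish the defect.

The effect is known to require defective MetH and uptake of the vitamin. The reason is less certain. B12 probably represses the alternative synthase, MetE, leaving folate trapped in its methylated form. It might instead hinder growth through a shortage of methionine, although supplying methionine reverses the sensitization only partly, if at all.

Here is how I would proceed.

1. Choose the intact control, preferably a complemented derivative if one becomes available. Defective strains given abundant B12 can be more than a hundred times as susceptible as intact ones, so your isolate cannot speak for the species.
2. Split the broth three ways. Leave one portion alone, add 0.3 mM B12 to another, and add that B12 with 1 mM methionine to the last.
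3. Dilute the drug in each, inoculate each strain at 10,000 cells per well, and read with MTT after seven days at 37°C. Check the untreated wells again, because B12 alone may suppress growth.
4. Examine the methionine series. Full rescue points toward methionine limitation, but anything less does not prove folate trapping.
5. If a shift of fourfold or more persists, test both strains in macrophages, since nobody has established which broth dose matches exposure there. One workable setup is J774A.1 cells in 10% fetal bovine serum, with and without 40 µg/mL sulfamethoxazole, with colonies counted at 0 and 72 hours.

Do not abandon the drug because of the higher MIC, and confine any claim to this isolate unless MetH-intact strains also respond.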